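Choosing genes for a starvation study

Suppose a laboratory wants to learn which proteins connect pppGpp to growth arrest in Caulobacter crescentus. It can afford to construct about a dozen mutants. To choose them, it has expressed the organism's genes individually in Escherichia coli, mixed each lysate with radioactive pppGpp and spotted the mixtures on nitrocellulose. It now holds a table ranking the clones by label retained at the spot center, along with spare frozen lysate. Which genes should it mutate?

The mutant study can test only what the screen supplies, and this ranking may omit selective binders. Host GTP-binding proteins capture pppGpp in every lysate, while overexpressed ones can inflate a plate's standard deviation and depress other wells' scores. Testing the leading clones for specificity cannot recover those already excluded.

The remedy is to screen the entire library with unlabeled GTP as well. At a shared site, GTP multiplies the probe's apparent Kd by 1 + [GTP]/Kd(GTP), so it should suppress background while largely sparing selective sites.

1. Pilot empty vector, a GTPase and a known selective binder with and without 100 µM GTP. Titrate GTP unless it lowers the first two signals and preserves the binder's separation.
2. Commit lysate to a complete pass in each condition before any repeats. Existing data can supply the competitor-free pass if the assay conditions match.
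3. Combine 10 µL lysate with 10 µL of roughly 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, with or without 100 µM GTP. After 10 minutes at room temperature, spot about 2 µL.
4. Calculate fraction bound as (inner signal − inner area × outer-ring signal per area)/total signal.
5. Within each plate and condition, calculate Z = (fraction bound − plate mean)/plate standard deviation, excluding added controls.
6. Retain every well exceeding 2.5 in either pass. Signals that persist or emerge with GTP suggest selectivity. Those that vanish probably reflect binding to both nucleotides and may still mark real targets.
7. Examine raw fractions, since reduced spread alone can raise Z. Confirm candidates with purified-protein binding curves and unlabeled competitors, then choose mutants from the confirmed set.

Support for the added yield is limited, and the background explanation has not been tested separately. The number of confirmed binders unique to the GTP pass shows its value for a given library. The 100 µM concentration is a working choice and does not establish selectivity at millimolar cellular GTP.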